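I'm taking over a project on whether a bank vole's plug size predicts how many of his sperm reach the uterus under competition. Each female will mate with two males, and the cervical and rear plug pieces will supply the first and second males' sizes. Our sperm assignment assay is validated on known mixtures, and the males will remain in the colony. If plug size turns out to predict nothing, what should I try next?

People would query the sperm assay first, but its validation covers that.

My predictor has had no such test. It takes two things that can be picked up separately to have been produced separately. When one deposit is pushed into another, though, they can unite, and the eventual break may leave a composite on one side.

That is known to occur in bank voles: the cervical piece can belong to both males and the rear piece be merely part of the second's plug. I'd be giving second males too little and adding the remainder to whatever first males had left, by amounts I can't see. A real relationship could vanish, and further double matings would repeat the error.

My next move should be to replace the predictor, because a clean split doesn't tell me whose material is whose. I'll retain the raw weights, set both males' values to missing for suspected mixtures, and report the count. After at least a week's rest, each male will get a single mating, and I'll rerun the analysis using that plug's mass.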